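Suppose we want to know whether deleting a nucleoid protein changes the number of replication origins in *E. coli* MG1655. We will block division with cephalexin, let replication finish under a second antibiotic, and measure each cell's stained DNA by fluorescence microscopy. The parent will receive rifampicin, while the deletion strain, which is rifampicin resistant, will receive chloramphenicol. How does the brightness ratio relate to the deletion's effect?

Each finished chromosome represents one origin, so the final count equals the starting origins multiplied by a factor, f, for any gains or losses during treatment. Therefore:

Measured ratio = true ratio × f(chloramphenicol)/f(rifampicin).

If initiation persists longer under chloramphenicol, those factors will not cancel. In MG1655, chloramphenicol can count about a quarter higher despite sharp peaks. Laboratories disagree about the gap, so measure it by dividing three parent cultures between the drugs, each with cephalexin, and comparing means. Unless they match, image both strains after complete chloramphenicol runout and report that drug.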